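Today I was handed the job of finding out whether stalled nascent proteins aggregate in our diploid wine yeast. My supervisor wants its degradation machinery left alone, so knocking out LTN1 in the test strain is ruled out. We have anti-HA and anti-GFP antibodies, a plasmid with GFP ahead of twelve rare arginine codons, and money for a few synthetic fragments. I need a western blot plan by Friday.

The usual move would be to strip the lysines from our GFP, but that could give me a false negative. The chain would evade Ltn1 and gain alanine-threonine tails from Rqc2, yet lysine-free GFP accumulates poorly, and its aggregates can be invisible in plain extract. Misfolding might be why, though that is unproven.

So I need a protein that copes with the substitutions. I will order HA-tagged Protein A ZZ with arginines replacing all lysines, using preferred codons and checking the junctions. A hammerhead ribozyme and in-frame GFP will follow without a stop, so ribosomes stall on the cut message. I cannot tell how much the carrier and the stall each contribute, so I will take both.

I also need a lysine-containing counterpart and stop-codon versions of each. If those two terminating proteins look equally abundant in our strain, I can continue. I will spin at 1,000 g for five minutes, boil in SDS and blot everything, stack included. Only a very slow smear counts as aggregate, and it should disappear in an RQC2 deletion control.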